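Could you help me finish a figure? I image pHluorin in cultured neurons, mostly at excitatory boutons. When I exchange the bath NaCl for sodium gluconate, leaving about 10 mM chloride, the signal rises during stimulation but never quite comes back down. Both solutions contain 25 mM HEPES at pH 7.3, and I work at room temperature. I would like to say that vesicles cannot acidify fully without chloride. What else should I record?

Your priority is to find out whether that offset survives a change of buffering. Vesicles take up bath solution as they form. With little chloride inside, the pump is thought to stall after delivering a limited number of protons, so the trapped buffer decides where the pH stops. The same 25 mM HEPES can thus be harmless in your control and limiting in gluconate. Here is my plan.

1. Make six salines by pairing chloride, gluconate and non-buffering methanesulfonate with both 5 and 25 mM HEPES. Skip iodide, since it passes through many chloride conductances.
2. Apply each just before recording to limit cytosolic changes. Mark GABAergic boutons with a luminal VGAT antibody and treat them separately.
3. Set baseline to zero and the end of stimulation to one, because substitution shrinks responses. Fit an exponential whose plateau, P, is free.
4. In separate runs, rapidly perfuse pH 5.25 MES saline as stimulation ends. Image at about 5 Hz and fit the decay of the protected fluorescence, which reports acidification apart from endocytosis. Quench without stimulation to get background and exchange speed. Your control time constant should be around 5 seconds.
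5. If the offset resists acid, it is internal, although its cause remains open. Convert it using f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), q = f(5.6) + P × [f(7.3) − f(5.6)], and pH = 7.09 − log10(1/q − 1)/1.35.

I expect recovery to be complete but still slow in methanesulfonate and in gluconate with 5 mM HEPES. If so, your figure should say that chloride speeds acidification and that the offset depends on buffering. The evidence is narrow and the mechanism inferred, so let your six conditions decide. Should the offset survive in every low-chloride solution, look into retrieval, free calcium and a real need for chloride.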